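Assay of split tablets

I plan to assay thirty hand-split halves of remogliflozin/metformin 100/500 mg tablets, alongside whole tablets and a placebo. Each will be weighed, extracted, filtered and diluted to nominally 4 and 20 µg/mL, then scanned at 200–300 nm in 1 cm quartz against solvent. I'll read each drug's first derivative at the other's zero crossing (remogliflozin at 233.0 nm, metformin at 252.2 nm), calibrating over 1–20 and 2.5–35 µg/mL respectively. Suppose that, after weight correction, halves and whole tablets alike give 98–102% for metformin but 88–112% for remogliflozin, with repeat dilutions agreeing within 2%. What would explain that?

The best explanation is that remogliflozin is unevenly distributed in the material from which the tablets were pressed. Its amount per milligram of tablet really varies, and splitting is not the cause.

Unequal breaking or crumbling changes the amounts of both drugs together, and weight correction removes that effect. The tight metformin results show that the correction works and that weighing and volumetric handling are sound. Whole tablets also show the same remogliflozin spread, so it was there before anything was broken. Metformin makes up most of the tablet, and its mass fraction can stay nearly constant while a smaller component varies through poor mixing, agglomeration or segregation.

The analytical point worth considering is the zero crossing. Remogliflozin's small derivative is read at the top of a much larger metformin band, where a slight wavelength shift would let metformin contribute a positive or negative signal. That could scatter remogliflozin while sparing metformin. However, wavelength jitter and photometric noise would scatter repeat dilutions just as much as different tablets, and the repeats agree within 2%. A fixed wavelength offset would give a nearly constant bias, because every solution contains almost the same amount of metformin. Neither accounts for a spread of ±12% that follows the individual sample.

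Both concentrations lie within their calibration ranges, and the placebo will reveal any excipient contribution, which would also be nearly constant. Incomplete extraction would pull results down, and would not explain values reaching 112%.

Report the individual results, mean and RSD for each drug, separately for halves and whole tablets. Include the uncorrected contents too, since these are the doses a patient would receive and the basis for judging content uniformity. The place to seek improvement is the blending or granulation of remogliflozin, as a better tablet splitter would not remove this variation.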